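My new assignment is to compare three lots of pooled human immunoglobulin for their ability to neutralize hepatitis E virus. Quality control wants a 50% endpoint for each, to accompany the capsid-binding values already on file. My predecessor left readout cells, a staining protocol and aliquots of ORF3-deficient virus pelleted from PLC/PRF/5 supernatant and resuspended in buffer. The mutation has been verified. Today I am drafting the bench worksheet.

Neither the mutation nor the pelleting gives me bare capsids. This cell line sheds the mutant efficiently inside a membrane that blocks anti-capsid antibodies, so every lot could appear inactive. My worksheet will therefore begin with 2 hours at 37°C in 1% sodium deoxycholate, exactly as for wild type. Next come recovery on a 50 kDa ultrafilter, a toxicity check with processed medium and a fresh focus titration. Evidence beyond animal sera is lacking, so I will pilot one lot against treated and mock-treated aliquots. The endpoints will describe anti-capsid activity without proving protection.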